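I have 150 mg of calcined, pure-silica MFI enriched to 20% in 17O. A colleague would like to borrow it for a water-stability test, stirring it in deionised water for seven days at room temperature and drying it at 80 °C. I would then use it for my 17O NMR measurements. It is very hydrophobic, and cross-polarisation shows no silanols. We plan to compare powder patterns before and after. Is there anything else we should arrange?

Give your colleague unlabelled MFI and keep yours dry. Even in hydrophobic zeolites without detectable silanols, a little water enters and swaps oxygen with the framework. A week of stirring could remove roughly a third of your label, leaving about 13% enrichment and more than doubling the scans you need. The bonds re-form, so diffraction and 29Si NMR may barely change. That estimate is inferred from label uptake and varies with preparation. If your batch must be used, treat a small portion first, dry it, and compare its short-flip-angle 17O intensity per milligram with that of untreated powder.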